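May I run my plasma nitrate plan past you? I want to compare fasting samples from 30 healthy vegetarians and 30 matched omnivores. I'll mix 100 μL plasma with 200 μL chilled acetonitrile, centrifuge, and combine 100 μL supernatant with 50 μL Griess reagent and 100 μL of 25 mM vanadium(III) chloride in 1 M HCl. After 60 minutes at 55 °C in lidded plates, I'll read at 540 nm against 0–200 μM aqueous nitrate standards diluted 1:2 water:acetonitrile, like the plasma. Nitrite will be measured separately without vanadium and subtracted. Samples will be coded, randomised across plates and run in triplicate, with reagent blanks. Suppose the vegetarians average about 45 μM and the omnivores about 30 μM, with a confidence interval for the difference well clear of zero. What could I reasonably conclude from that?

I'll follow a nitrate ion through this. It is stable in separated plasma, stays in the liquid when acetonitrile drops the protein, and then meets warm acid with 10 mM vanadium(III). Even at 45 μM in plasma, it is only about 6 μM in the well, so the reductant is in more than a thousandfold excess. Once it becomes nitrite, the Griess reagent is already there to trap it. Some acetonitrile will evaporate under the lid, but the standards contain the same solvent and the samples are randomised.

What I wonder about is the company it keeps, since phosphate, thiols, ascorbate and residual peptides are absent from the standards and could alter reduction or colour yield. These are diluted 7.5-fold and are far too scarce to exhaust the vanadium, while an hour at 55 °C leaves little room for small rate differences to matter. A shared recovery loss of, say, 10% would lower both means and preserve their ratio. To create your result, recovery would have to be a third lower in omnivores specifically, which I find implausible. If the vegetarians have more ascorbate, that would tend to suppress their colour and shrink the gap. Spiking a few plasmas from each group would confirm the absolute scale.

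I also think about where the ion was before the draw. Plasma nitrate has a half-life of roughly five to eight hours, so some of last night's vegetables will still be circulating after an overnight fast. That is a real part of the dietary difference, but it limits the interpretation.

I would conclude that these vegetarians have higher fasting plasma nitrate, by about 15 μM or 50%, with both means in a believable range. Greater vegetable nitrate intake is the likeliest explanation. The result would not by itself show greater nitric oxide synthesis, a vascular benefit or an effect of avoiding meat as such.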